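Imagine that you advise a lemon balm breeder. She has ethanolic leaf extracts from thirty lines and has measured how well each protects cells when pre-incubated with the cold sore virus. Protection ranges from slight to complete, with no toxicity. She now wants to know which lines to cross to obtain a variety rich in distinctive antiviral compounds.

Most people would cross the top scorers. They might be breeding for pheophorbide A, a common chlorophyll breakdown product whose traces can supply all the protection against an enveloped virus, even without light. So measure it in each extract by HPLC, and run the pure compound through her assay. Read off the protection expected from each well's pigment concentration, diluting if that approaches 100%. Shortlist parents that protect strongly and beat expectation by more than experimental uncertainty. Experience varies between laboratories, so check her curve before assuming the pigment matters.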